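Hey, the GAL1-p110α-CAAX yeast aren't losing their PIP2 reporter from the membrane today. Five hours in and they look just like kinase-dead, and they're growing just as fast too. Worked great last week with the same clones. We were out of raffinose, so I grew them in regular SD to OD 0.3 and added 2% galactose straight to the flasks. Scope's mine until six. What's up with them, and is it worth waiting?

That's glucose repression, and it isn't worth waiting. SD's glucose keeps GAL1 off even with galactose present, so they've made essentially no p110α.

Spin them down, wash twice in sugar-free medium, and resuspend at about OD 0.3 in selective medium with 2% galactose only. Induction after glucose is slow and patchy, so only try imaging today if you have at least four to six hours left. Otherwise, release the scope and check tomorrow morning, bearing in mind that overnight expression may leave them sick.

For a clean repeat, borrow raffinose and grow overnight in 2%, then induce as usual. Failing that, use 3% glycerol plus 2% lactate or ethanol, allowing an extra day for slower growth.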